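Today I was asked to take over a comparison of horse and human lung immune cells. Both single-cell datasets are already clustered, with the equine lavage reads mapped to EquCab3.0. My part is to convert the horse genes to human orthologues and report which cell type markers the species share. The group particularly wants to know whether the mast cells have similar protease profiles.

Joining the tables by symbol would be quick, but I could end up claiming that horse mast cells lack tryptase and express a kinase instead. Their tryptase is apparently annotated as RET, which would pair with human RET without any warning. Checking unmatched or unnamed genes would never expose that.

So conversion comes last. I will pick out the equine mast cells by MS4A2, FCER1A, LTC4S, HPGDS and GATA2, then scan their highest fold changes for RET and other incongruous names.

What I most need is each suspect's protein, taken from our own annotation because releases vary. Is it nearer tryptase's 275 residues or RET's 1,100? Does it align closely with human tryptases and retain the catalytic histidine, aspartate and serine? I will also plot it beside MS4A2 and FCER1A to check that the same cells express it.

If those checks point to tryptase, I will override the mapping and report "tryptase (annotated as RET)". This remains an inference, and I cannot choose between TPSAB1 and TPSB2 from it.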